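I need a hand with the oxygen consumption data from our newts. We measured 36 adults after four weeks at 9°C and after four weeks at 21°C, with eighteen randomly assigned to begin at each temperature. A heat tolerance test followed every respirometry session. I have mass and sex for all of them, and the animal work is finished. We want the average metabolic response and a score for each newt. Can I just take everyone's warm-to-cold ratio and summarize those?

First check the denominators. An animal previously kept warm and heat tested may still have depressed metabolism after four cold weeks, which inflates its ratio. Previous cold appears to have no matching effect on warm measurements, so your even split would leave half that inflation in the mean log ratio. Support for this comes only from killifish, so let your own data decide.

Fit `log(rate) ~ temperature * order + log(mass) + sex + (1 | newt)`, plus tank if replicated. Leave out period, which carries the same information as the interaction, and skip individual slopes, which need replicate readings. Allow unequal variances if necessary.

The essential step is to contrast the starting groups at 9°C and again at 21°C, with confidence intervals. If warm starters are lower only at 9°C, suspect carryover and take your average response from the first round alone. A wide interval spanning zero does not rule it out.

Score individuals as log2(warm/cold) using mass-corrected rates, compare them within starting groups, and confirm any conclusion in both. Next season, begin every newt cold.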